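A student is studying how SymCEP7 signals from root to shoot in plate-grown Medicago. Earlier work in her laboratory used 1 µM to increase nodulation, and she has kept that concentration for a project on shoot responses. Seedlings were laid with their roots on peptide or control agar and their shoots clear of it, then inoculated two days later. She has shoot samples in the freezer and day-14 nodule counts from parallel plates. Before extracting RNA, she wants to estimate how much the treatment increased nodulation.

Start with how a count arises. Peptide travels from the application site to its receptor, CRA2, in the shoot vasculature, and the shoot then signals back to the roots. The response therefore depends on how much arrives and when.

The root endodermis appears to restrict and slow that journey. Applying peptide to petioles bypasses it, and by that route 1 µM reduces and delays nodulation, while 10 pM to 10 nM promotes it. A change of application site would therefore require recalibration.

Here, shoots are sampled, but the peptide still enters through the roots. The established 1 µM dose applies, and the two-day lead allows for uptake. The ordinary comparison is appropriate.

Each plate's mean count is a baseline, plus any treatment effect, plus random variation. Subtracting group means removes the baseline:

Effect = mean of treated plates − mean of control plates.

Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation among plate means and n is the number of plates. She should report the effect with a Welch confidence interval and proceed to extraction.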